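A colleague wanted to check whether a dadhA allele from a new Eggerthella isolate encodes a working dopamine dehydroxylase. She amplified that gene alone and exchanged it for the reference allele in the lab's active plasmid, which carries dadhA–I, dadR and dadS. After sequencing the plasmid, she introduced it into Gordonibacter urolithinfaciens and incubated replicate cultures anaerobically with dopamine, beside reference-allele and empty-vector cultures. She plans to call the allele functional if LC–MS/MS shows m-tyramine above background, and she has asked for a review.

A hasty negative in this host can blame the catalytic subunit for what is really a missing accessory gene. That happens when an insert is limited to the subunits, their regulators and perhaps a recognizable chaperone, leaving out some of dadhD–H. Here, although she amplified only one gene, she placed it in a working plasmid that already holds the entire dopamine cluster. All five accessory genes and the activator are present, and they belong to the same enzyme system. Nothing more needs to be cloned.

Her design is sound, and she should run the samples as planned. She should match the product's retention time and fragmentation to an m-tyramine standard, confirm that the reference cultures converted dopamine, and compare the new allele with the empty vector. Clear product supports calling it functional. If only the reference allele yields product, she can attribute the difference to the exchanged gene in this background. A protein measurement would then help distinguish poor accumulation from an enzyme that is present but inactive.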